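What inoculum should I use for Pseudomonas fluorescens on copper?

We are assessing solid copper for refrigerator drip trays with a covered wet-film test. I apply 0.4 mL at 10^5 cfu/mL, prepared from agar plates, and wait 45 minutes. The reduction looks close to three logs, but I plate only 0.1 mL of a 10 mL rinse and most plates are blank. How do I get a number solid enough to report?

Try 5 × 10^7 cfu/mL, but validate it for your species.

Comparing the cells' binding capacity with copper release would warn you off such a dense suspension. For E. coli on wet metallic copper, that calculation can underestimate killing by two logs or more, and the reduction seems roughly constant from 10^5 to 10^9 cfu/mL. The evidence is narrow and laboratories report mixed results, so you cannot assume Pseudomonas behaves likewise.

1. Settle the pre-culture first. Stay with agar and suspend in 1/500 nutrient broth at every density. With E. coli, liquid growth makes cells harder to kill and matters much more than cell number.

2. Incubate inert controls for the same 45 minutes, and calculate R = log10(control count / copper count).

3. Predict survivors as density × film volume × 10^(−R). If R remains 3, the suggested density leaves 20,000 per coupon, or 200 on your plate.

4. Run 5 × 10^5, 5 × 10^6 and 5 × 10^7 cfu/mL side by side with at least three independent cultures, plating more rinse at the low end. Regress R on log10 density. If half a log across this range would matter, the slope's confidence interval should lie within ±0.25. Coupons without survivors give only lower bounds on R. Leave your old runs out, because R can drift by about a log between experiments.

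5. If you want a different reduction, choose it from a time course with your own cells and fresh, identically handled coupons.

6. Make sure recovery stops the killing. Compare a small inoculum's survival in saline, fresh recovery medium and recovery medium pre-incubated with copper. Full-strength nutrient broth is a sensible candidate.

Report the raised inoculum as a modification of ISO 22196. Check again if you move to coated trays, whose copper supply may be limited.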